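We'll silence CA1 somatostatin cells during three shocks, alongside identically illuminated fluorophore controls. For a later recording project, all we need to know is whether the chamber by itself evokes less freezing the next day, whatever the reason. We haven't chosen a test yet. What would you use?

An intervention made during learning can become necessary for remembering, which matters when low freezing is taken to mean that nothing was stored. Somatostatin silencing can leave fear that returns with the light, probably through altered recruitment of principal cells. Evidence across labs is mixed, so anyone claiming failed formation should check with off-on-off sessions in novel and training contexts.

You, though, are asking only what the chamber evokes. A hidden memory may well exist, but it wouldn't change that answer. Return the mice to the training chamber at 24 hours, tethered as before, with no shocks and the laser off. Score freezing blind, compare the groups, and report it as natural recall.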